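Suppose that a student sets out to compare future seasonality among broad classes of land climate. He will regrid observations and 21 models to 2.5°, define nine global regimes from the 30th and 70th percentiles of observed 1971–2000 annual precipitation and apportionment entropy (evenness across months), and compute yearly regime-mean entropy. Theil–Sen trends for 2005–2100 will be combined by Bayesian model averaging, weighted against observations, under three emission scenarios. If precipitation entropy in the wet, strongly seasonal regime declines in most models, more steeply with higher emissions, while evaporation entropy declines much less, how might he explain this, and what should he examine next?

Falling entropy means that the annual total is concentrated into fewer months. Agreement among models and steeper declines under higher emissions point to a forced response, since internal variability would not scale that way. Warmer air supplies more moisture to wet-season rains, while dry seasons may lengthen. Evaporation responds less because available energy limits it in wet months and stored soil water sustains it in dry ones.

He should next examine monthly precipitation, evaporation, soil moisture and runoff, region by region, to separate wetter peaks from deeper dry seasons. The likely explanation is that warming makes already seasonal rainfall more seasonal, while storage and runoff absorb much of the change, buffering evaporation.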